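A biochemist would naturally assume that two proteins in identical cold lysates survive equally well. Yet I read that a truncated protein can decay during a binding assay while its intact counterpart persists, possibly through the proteasome. The deleted region then seems necessary for binding when it isn't.

Blood counting has a similar trap. Hours of gentle rotation make platelets clump in citrate tubes, lowering the count, while counts in EDTA tubes barely move. In both examples, equal waiting does unequal harm, depending on what the tube contains.

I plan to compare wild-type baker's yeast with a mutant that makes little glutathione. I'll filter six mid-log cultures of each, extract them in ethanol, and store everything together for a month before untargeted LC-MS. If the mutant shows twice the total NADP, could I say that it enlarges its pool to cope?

My strains are like those two kinds of tube, sharing a schedule but differing in chemistry. NADP+ and NADPH probably decay and interconvert in generic extracts, and greater loss from wild type would invent an adaptation. For yeast this is only a suspicion, and I don't know which strain would lose more.

In cancer cells, untargeted profiling can give the wrong direction for this pool, so I won't claim one yet. I'll check related metabolites, then extract fresh cultures in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralise after three minutes, and run targeted LC-MS that day. I must confirm complete extraction through the cell wall and similar spike recovery of each form in both strains. A real increase should persist in that assay.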